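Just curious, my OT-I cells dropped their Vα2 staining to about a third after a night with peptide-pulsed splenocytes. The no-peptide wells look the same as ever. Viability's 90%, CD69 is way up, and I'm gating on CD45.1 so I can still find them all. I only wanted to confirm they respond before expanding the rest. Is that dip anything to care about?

No, that dip is normal TCR downregulation. T cells internalise and degrade their receptor after seeing antigen, and a fall to a third overnight is typical with SIINFEKL. With CD69 up, 90% viability and unchanged controls, you've confirmed that they respond. Vα2 usually recovers within a few days of the peptide being removed.

Go ahead and expand the rest:

1. Stimulate with splenocytes pulsed for an hour with about 100 nM SIINFEKL and then washed, at 1 to 2 million total cells per ml in complete RPMI with 50 µM 2-mercaptoethanol.
2. After about 48 hours, move them into fresh medium with 50 to 100 IU/ml IL-2.
3. Split daily or as needed to around 0.5 million per ml, since they quickly exhaust the medium, and use them as effectors on days 5 to 7.

If you'd rather have memory-like cells, replace the IL-2 with about 10 ng/ml IL-15. Keep gating on CD45.1 after any restimulation, because Vα2 and tetramer staining will dip again and could make you undercount.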